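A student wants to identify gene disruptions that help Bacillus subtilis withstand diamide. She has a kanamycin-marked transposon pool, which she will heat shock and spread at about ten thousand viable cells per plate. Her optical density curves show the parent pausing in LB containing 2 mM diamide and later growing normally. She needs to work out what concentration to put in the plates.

Thiols consume diamide, so broth lag should roughly equal the excess diamide divided by the population's clearance rate. Growth then resumes at a concentration below the starting one. Around an isolated cell on agar, diffusion replaces the losses, so that cell must tolerate nearly the poured concentration.

This plausible but unproven model predicts a lower plate dose without fixing its size. Start from broth dose ÷ 10, here 200 µM. Since half can allow satellites and double can abolish colonies, test 0, 50, 100, 200, 300 and 400 µM under screening conditions. Take the dose leaving only discrete colonies at 40 hours.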